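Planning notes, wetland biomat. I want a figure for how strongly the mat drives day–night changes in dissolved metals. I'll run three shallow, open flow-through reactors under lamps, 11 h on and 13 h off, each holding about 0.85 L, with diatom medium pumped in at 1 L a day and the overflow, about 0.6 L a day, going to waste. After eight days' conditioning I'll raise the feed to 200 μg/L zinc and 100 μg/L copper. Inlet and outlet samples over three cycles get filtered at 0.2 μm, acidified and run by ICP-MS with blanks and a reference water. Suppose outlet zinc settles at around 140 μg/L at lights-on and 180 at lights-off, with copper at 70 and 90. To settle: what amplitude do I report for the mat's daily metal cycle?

I can't report an amplitude for the mat from this design. The outlet swings, 40 μg/L for zinc and 20 for copper, could be largely or wholly evaporation.

With 1 L entering and 0.6 L leaving, each reactor loses about 0.4 L a day, nearly half its volume, and probably loses it fastest under the lamps. Metals would concentrate by day and be diluted by fresh feed at night. If nearly all the loss falls in the lit hours, a rough mass balance gives a rise of 25–30% with no mat at all. My figures rise by 29%, identically for both metals, as water loss would predict. Photosynthesis should instead raise pH and pull zinc down by day, so the mat's own cycle may be masked.

I'll rule out leaks, fit clear covers, add a mat-free reactor and weigh the outflow separately for light and dark periods. I'll also put a conservative tracer such as lithium in the feed, read it in the same ICP-MS run, and calculate the amplitude from tracer-corrected concentrations.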